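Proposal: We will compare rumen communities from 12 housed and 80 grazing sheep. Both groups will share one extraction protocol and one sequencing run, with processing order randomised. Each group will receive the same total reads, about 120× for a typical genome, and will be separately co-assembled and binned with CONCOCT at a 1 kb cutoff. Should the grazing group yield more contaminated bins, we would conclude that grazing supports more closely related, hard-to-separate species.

Review: A batch effect is the obvious objection, but the shared protocol, single run and randomised order answer it.

My concern is that equal totals are being divided into very unequal numbers of parts. An analytical approximation can hold where counts are plentiful and break where they are scarce. Two groups can then differ in their error rates without differing in nature.

Housed animals get 10× each, and grazing animals 1.5×. CONCOCT clusters the logarithms of coverage plus a pseudocount, and near zero these are readily distorted by sampling noise. The grazing bins could therefore be dirtier even if the two communities were equally easy to resolve. The artefact points in the same direction as your hypothesis, so the proposed result would not establish it.

Distributing the same depth over more samples can, by itself, degrade coverage-based bins. Please match the designs, with 12 animals per group at 10×, each retaining its own coverage profile. If all 80 grazers are needed for genome recovery, fit a multinomial mixture to their raw counts, but don't treat bin quality as a biological measure, since that method also responds to sample number. The penalty is not found by every group, so include a check: simulate one rumen-like community at 120×, divide it into 12 and 80 samples, and measure how much CONCOCT's precision changes through design alone.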